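Typing schemes for Staphylococcus aureus CC398 are meant to tell livestock strains from human ones. The standard three DNA markers identify the livestock lineage of Western farms, but an animal-adapted Chinese lineage lacks that signature and is misfiled as human. Retyping repeats the error, whereas a genome tree with local animal isolates exposes it.

A control establishes only that a test finds material resembling the control. Consider the following case.

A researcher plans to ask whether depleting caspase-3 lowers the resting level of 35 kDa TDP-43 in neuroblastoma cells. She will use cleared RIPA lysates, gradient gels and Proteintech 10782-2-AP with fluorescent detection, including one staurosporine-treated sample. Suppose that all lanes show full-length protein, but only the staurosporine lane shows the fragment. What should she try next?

Her evidence that the assay works comes from material unlike the material in question, and a detector can pass such tests while missing the intended target. Intact protein and stress-induced fragment are her Western isolates, and the resting fragment is the untested case. She could wrongly decide that resting cells have none, and lose any effect of depletion. The analogy supplies no mechanism, and the difficulty might involve abundance as well as form.

For unknown reasons, this polyclonal can miss the basal fragment, whatever its overlapping immunogen or performance in stressed cells suggests. She should next try Abcam ab57105, at 1:1,000 overnight at 4°C. Since the advantage isn't consistent across laboratories, she should compare both antibodies on the same resting lysate, with a TDP-43 knockdown alongside. A genuine band should weaken in that lane. She can proceed once the resting signal is strong enough to survive a fall of more than half.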